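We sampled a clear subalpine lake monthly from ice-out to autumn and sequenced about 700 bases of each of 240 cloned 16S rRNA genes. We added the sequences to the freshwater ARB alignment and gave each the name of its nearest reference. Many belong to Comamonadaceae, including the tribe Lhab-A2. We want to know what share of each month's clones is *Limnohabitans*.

Realign the references together with your clones before counting any clone as *Limnohabitans*. The reason follows from how a label is produced.

Closely related genera inherit nearly identical 16S genes, and a partial sequence captures only some of their few differences. An alignment decides which bases are compared, so a few misplaced gaps can rival the true signal. References may then be grouped wrongly, and new sequences inherit their names. Bootstrapping resamples those same columns, and another tree algorithm reads them again, so neither exposes the error. Each step below follows from this chain.

1. A misplaced reference can only join its true relatives if they are present. Export references spanning each candidate tribe, and add near-full-length sequences of cultured *Limnohabitans*, *Polaromonas*, *Rhodoferax*, *Curvibacter* and every other neighbouring genus.
2. Fixed columns preserve old errors. Remove all gaps and align references and clones together with MAFFT.
3. New columns require new trees. Select a model from the data and run maximum likelihood and Bayesian analyses.
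4. Ancestry does not depend on read length. Repeat with everything trimmed to your region, and with the original alignment. Trust groups supported at both lengths after realignment.
5. A label may cover two lineages. Check whether each tribe splits and which part your clones join. Lhab-A2 appears to mix the *Limnohabitans* lineage LimD with *Polaromonas* relatives.
6. Probe sites can be read without an alignment, so inspect them where covered. LimD carries the R-BT065 and Rho-BAL47 targets, while the *Polaromonas* relatives lack both. Missing R-BT065 alone does not exclude the genus, because LimA also lacks it.
7. Count a clone only when placement is stable and available signatures agree. Otherwise, report its family and database label, and leave Lhab-A4 unresolved.

Both Lhab-A2 lineages can inhabit mountain lakes, so habitat cannot decide. How often the label misleads is unknown, so compare your counts before and after.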